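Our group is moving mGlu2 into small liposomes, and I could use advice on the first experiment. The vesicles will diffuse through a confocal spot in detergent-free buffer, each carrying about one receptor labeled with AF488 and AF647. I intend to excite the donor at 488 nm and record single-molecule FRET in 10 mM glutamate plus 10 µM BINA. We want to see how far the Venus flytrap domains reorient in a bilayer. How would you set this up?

Plan around 1 µM BINA. With detergent-solubilized mGlu2, adding BINA raises background at 488 nm, and 1 µM leaves bursts distinguishable. That is unquantified bench experience, and detergent-free samples are untested.

Before spending vesicles, compare protein-free count rates at 488 nm for buffer, buffer with solvent, and both BINA doses. Expect 10 µM to be brightest, and keep it only if it is clean. If both doses are bright, switch to Cy3B at 535 nm. If just the lower dose is clean, record your liposomes at 1 µM and confirm that their response is saturated.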